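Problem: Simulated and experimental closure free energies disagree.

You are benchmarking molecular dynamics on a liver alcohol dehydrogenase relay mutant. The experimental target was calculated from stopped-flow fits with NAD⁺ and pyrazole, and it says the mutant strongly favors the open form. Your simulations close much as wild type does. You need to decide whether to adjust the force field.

Possible cause: The target may contain slow proton transfer misassigned to closure. Pyrazole deprotonates after binding, in a first-order step that saturation cannot remove. Models with the delay before or after binding can fit equally well, and each tenfold error in the closure equilibrium shifts the target by about 1.4 kcal/mol at room temperature.

Check: Leave the force field alone until mutant and wild type have been remeasured by tryptophan fluorescence with pyrazole, trifluoroethanol and caprate, which trap the closed enzyme through different chemistry. Vary both NAD⁺ and trap. An earlier step cannot change its rate constants with the trap, so a large drop in limiting rate unique to pyrazole undermines the target.

Remedy: Fit the fastest trap's full time courses globally by numerical integration, using species-specific fluorescence factors. Recalculate ΔG = −RT ln(k_close/k_reopen), and verify that the fitted scheme reproduces steady-state dissociation constants.

Limits: The revised value assumes that traps bind only after closure, and it remains model-dependent. If the traps give the same answer, retain the target and examine the simulations.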